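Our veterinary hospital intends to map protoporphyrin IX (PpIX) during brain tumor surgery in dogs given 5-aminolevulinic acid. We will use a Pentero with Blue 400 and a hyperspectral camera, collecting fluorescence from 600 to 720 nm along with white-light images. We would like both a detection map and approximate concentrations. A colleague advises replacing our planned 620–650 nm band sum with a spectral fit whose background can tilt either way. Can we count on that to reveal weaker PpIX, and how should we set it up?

Yes, use the spectral fit. On this microscope it suppresses false signal from reflections, and in cortex-like phantoms it reaches about tenfold lower PpIX than band integration. How much of that comes from freeing the slope is unknown. Free it anyway, because it costs little and the Pentero's background can rise with wavelength. A model that forbids this fits such pixels poorly and probably reads weak PpIX too low.

1. Fit each spectrum as F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60. The Pₖ are photoproduct spectra. Make sure your solver permits both signs of b₁.

2. To choose between background models on your setup, record PpIX-free blanks, including glints, add a weak PpIX spectrum, and see which model recovers it best. A non-increasing background is fine if freely fitted slopes are flat or falling everywhere. Otherwise, keep the slope free.

3. For each pixel, compute s²(AᵀA)⁻¹, with A the design matrix and s² the residual variance. The square root of the diagonal entry for a is its standard error. Multiply that by the two-sided 99.99% t value to get the half-width h.

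4. Set opacity to 1 − h/a where a exceeds h, and to zero elsewhere. Don't substitute a concentration cutoff, because the detection limit climbs around thirtyfold from 1% to 10% blood. Warn your surgeons that near the limit, roughly half the pixels containing PpIX will stay transparent.

5. For concentrations, take the white-light reflectances Rx at 465–485 nm and Rm at 625–645 nm. Divide a by Rx·Rm^−0.7, limiting that factor to 0.2–10. This does not improve detection. Even in phantoms with detectable PpIX and at least 1% blood, expect corrected values to differ from a contact probe by about a third.

6. Calibrate the correction and concentration scale with known phantoms on your own instrument, then report concentrations for the pixels that pass step 4.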